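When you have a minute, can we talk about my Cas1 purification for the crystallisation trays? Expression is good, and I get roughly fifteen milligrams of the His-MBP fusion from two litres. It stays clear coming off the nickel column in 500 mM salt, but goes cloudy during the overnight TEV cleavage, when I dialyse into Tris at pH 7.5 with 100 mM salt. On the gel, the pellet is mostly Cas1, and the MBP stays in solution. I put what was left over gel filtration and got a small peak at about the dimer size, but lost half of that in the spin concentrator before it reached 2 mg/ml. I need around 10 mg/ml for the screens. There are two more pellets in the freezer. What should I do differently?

My best bet is the drop to 100 mM salt. Many Cas1 proteins need high ionic strength, and MBP can mask poor solubility until it is cleaved. The dimer peak suggests you have folded protein worth rescuing.

I'd thaw one pellet and proceed as follows.

1. Lyse in 20 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 1 mM TCEP and 20 mM imidazole. Add a 1 M salt wash on the nickel column, since bound nucleic acid can also promote precipitation. Aim for an A260/A280 near 0.6.
2. Before committing the batch, cleave small aliquots overnight at 4 °C in 100, 300, 500 and 750 mM salt, with and without TEV. Spin and compare supernatants and pellets on a gel. If salt is the problem, Cas1 will stay soluble at the higher concentrations. If its calculated pI is near 7.5, also try a pH at least one unit away.
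3. Cleave the rest at about 1 mg/ml in the best condition, probably 500 mM salt, keeping the glycerol and TCEP while dialysing out the imidazole.
4. Remove His-MBP and His-tagged TEV over nickel, then run gel filtration in the same salt with 5% glycerol.
5. Concentrate in five-minute spins, mixing between them, because protein accumulates and aggregates at the membrane. Losses without cloudiness suggest adsorption or leakage, so check the flow-through and try another membrane material.

If it still precipitates, try 50 mM each of arginine and glutamate. After that, I'd trim predicted disordered ends, try a homologue, or crystallise an MBP fusion with a short, rigid linker. Co-expression with Cas2 is also worthwhile if the complex would answer your question.

Fifteen milligrams of fusion contains only about six or seven of Cas1, so recovering half gives you roughly 300 µl at 10 mg/ml, plenty for nanolitre screens. If it stalls at 4 to 5 mg/ml, set trays anyway, using fresh protein in its high-salt buffer.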